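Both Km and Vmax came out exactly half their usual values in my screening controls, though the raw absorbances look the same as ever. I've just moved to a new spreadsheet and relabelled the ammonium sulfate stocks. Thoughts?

An exact halving with unchanged absorbances points to the calculation, and my first suspect is the two ammonium ions per ammonium sulfate. A 1 mM solution of the salt is 2 mM ammonium, so if the labels or sheet switched from ammonium to salt concentration, Km would halve.

That alone would halve Vmax only if your rates are also calibrated against those stocks, as in an ammonium disappearance assay. If you measure nitrite against separate standards, look for a factor of two applied to both the substrate and product columns, such as a dilution correction that was dropped or a salt conversion copied too widely. Failing that, check the standard slope, time interval and cell normalization for a second error.

The quickest test is to paste an old run's raw readings into the new sheet and compare it with the old one, column by column. The first place they diverge is your culprit. If they agree, the problem is in what you're now entering, so check the new labels against the original weighing records. For reference, 1.32 g of ammonium sulfate per litre is 10 mM salt and 20 mM ammonium.

Put both concentrations on each bottle and recalculate everything processed since the switch. You shouldn't need to repeat any experiments.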